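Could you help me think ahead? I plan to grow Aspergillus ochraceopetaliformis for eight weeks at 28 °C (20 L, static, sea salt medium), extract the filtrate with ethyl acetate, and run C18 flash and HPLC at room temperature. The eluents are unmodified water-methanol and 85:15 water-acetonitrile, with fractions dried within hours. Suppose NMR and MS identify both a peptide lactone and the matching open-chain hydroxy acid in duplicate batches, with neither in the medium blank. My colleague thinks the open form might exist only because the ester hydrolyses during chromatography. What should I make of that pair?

I'll start with what the chromatography would have to do. An ordinary peptide lactone hydrolyses slowly near neutrality at room temperature, and here it spends only hours in solvents with no added acid or base. Even with a half-life as short as a month, five hours would open roughly 0.5%. That could give a trace by MS, but a substantial isolated fraction would need an unusually labile ester, which should also keep reopening in the purified lactone fractions. Ready cleavage in aqueous methanol might also give some methyl ester, 32 mass units above the lactone, alongside the acid at plus 18.

Then I ask what the comparisons establish. The medium blank lacks the fungus, but it therefore also lacks any lactone to hydrolyse. It excludes the medium as a source and says nothing about ring opening. Duplicate batches share the same handling, so any conversion would simply repeat. My case against the column rests on the mild conditions.

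The culture itself offers much more opportunity. Eight weeks is about 1,300 hours, so early secreted lactone could spend roughly a hundred times longer in warm broth than in eluent, with drifting pH and possibly esterases. That could account for much of the acid, although it would still be a real constituent of the culture.

I'd therefore read the pair as two fungus-derived compounds that were very probably both present before chromatography, and I think your colleague's explanation is unlikely. LC-MS of fresh filtrate and crude extract should show the acid at its own retention time, and pure lactone put through the same purification should stay essentially closed. I'd report both as isolated from the culture, leaving open whether the acid is released directly during biosynthesis or forms later from the lactone in the broth.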